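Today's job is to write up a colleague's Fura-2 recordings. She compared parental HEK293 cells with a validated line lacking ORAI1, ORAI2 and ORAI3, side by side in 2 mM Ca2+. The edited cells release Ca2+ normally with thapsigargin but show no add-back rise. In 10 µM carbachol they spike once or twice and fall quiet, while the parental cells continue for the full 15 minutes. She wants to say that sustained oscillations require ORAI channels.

Is there any reason to doubt that ORAI entry is gone? I would have one if she had used a dominant-negative pore mutant. Native subunits remain in such cells and can apparently pass enough Ca2+ to sustain spiking without producing a visible add-back. Her line lacks all three isoforms, so there are no ORAI channels left to carry that influx. It is already the zero reference I would have asked for, and she recorded it in the oscillation assay itself.

The ordinary reading holds. The opening spikes draw on Ca2+ already in the stores, and the response dies away because extruded Ca2+ is not replaced. Normal thapsigargin release shows that the stores started out loaded, and the first carbachol spike shows that the receptor can trigger release.

I'll plot representative traces, count spikes per cell and summarize response types by coverslip, with the add-back in an adjacent panel. Then I'll write that ORAI channels are required to sustain carbachol-evoked oscillations in these cells under these conditions.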